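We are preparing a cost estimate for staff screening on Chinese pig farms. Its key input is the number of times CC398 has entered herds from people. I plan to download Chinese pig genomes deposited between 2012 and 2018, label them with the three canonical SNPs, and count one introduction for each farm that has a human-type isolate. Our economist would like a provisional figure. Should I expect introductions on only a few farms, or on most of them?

Expect your rule to flag many farms, quite possibly most, and expect that count to overstate the evidence for introductions. Most Chinese livestock CC398 from that period, including pig MRSA, type as human. The SNPs mark the classic European and North American livestock branch, so the call says only that an isolate lies outside it. Most of these animal isolates belong to a separate regional clade found mainly in livestock. Counting them would credit staff screening with preventing events for which you have no evidence.

Build the input this way.

1. Verify the host and farm of each genome, then run the SNPs. Keep livestock calls as the classic lineage and leave the source of the others open.

2. Search for scn, chp, sak and tet(L). An incomplete immune evasion cluster combined with tet(L) suggests the regional clade or one like it. A complete cluster makes a better candidate for spillover. Do not count from genes alone, as tet(L) occurs in other farm lineages and some hospital lineages lack immune evasion genes.

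3. Extend the download to classic livestock references and Chinese human and other animal genomes. Include hospital MRSA, and avoid filtering on methicillin resistance, which would discard most of the regional clade.

4. Construct a recombination-masked tree and display host and gene content on it. This is the step that changes your estimate, because it divides the human calls into farm and hospital clades.

5. Remove regional-clade membership as a reason to count an introduction. Even a human isolate within that clade does not establish the direction of spread.

6. List as candidates the pig isolates nested in human-associated clades, especially those with a complete cluster.

I would expect that list to be much shorter than your original one, although herds today need their own sampling. Give the economist the tree-based candidate count, and budget for a local survey before projecting savings.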